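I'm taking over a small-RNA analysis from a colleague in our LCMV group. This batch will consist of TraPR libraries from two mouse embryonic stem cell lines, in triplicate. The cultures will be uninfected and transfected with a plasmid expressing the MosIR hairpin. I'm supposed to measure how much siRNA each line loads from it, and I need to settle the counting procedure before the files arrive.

Stem cells and TraPR remind me of the complication in our LCMV libraries. There, reads from viral segment termini carry a non-templated 5′ G, and the 21-nt ones land in the siRNA window. Their dependence on Dicer is unresolved, so those data call for counts with and without them.

These cultures are uninfected, though, and the source is an expressed hairpin. There are no viral termini, and MosIR reads in TraPR libraries peak at 22 nt. I can follow the normal procedure.

1. I'll trim adapters and retain 18–32-nt reads, which lets me see the lengths on either side of the expected peak.

2. I'll map to the mouse genome and plasmid together, so host reads have somewhere appropriate to align. In STAR, I'll allow soft-clipping, require at least 16 matched bases and cap the mismatch fraction at 0.1.

3. I'll include up to three soft-clipped bases in read length and count multimappers once. Counting once matters particularly here, because a read can align to both arms of the inverted repeat. Counting alignments could roughly double my answer.

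4. I'll sum the 21–23-nt hairpin reads, divide by all 18–32-nt reads in that library and multiply by one million.

5. I'll plot lengths for each replicate, expecting a 22-nt peak, and confirm that coverage lies over the stem. I'll inspect strand and phasing too, remembering that the repeated arms make strand assignment ambiguous.

6. I'll compare the lines with all replicates visible and check that transfection efficiency is similar, since unequal plasmid delivery could look like unequal siRNA production.

A hairpin read that happens to start with G gives me no reason to set it aside. I'll report one ordinary 21–23-nt count per library, together with its length profile.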